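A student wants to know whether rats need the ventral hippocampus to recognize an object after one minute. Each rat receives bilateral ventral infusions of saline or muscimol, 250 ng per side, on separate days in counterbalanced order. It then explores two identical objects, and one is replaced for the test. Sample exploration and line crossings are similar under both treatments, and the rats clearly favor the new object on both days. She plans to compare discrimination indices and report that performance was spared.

Question 1. When does a ventral infusion make this task hard to interpret?

Trouble arises when inhibition is blocked. Picrotoxin at a supposedly subconvulsive 150 ng per side, or even 100 ng, can cause seizure-related signs in most rats and reduce sampling. Either effect could masquerade as poor memory.

Question 2. Does that concern apply to her rats?

It does not. Muscimol activates GABA-A receptors and quiets the tissue, so there is no disinhibition to provoke seizures. Higher doses, around 500 ng, can have nonspecific effects, but her animals moved and sampled normally. Her planned analysis is appropriate.

Question 3. What should she calculate and conclude?

She should compute (novel − familiar)/(novel + familiar) from each session's exploration times and compare treatments within rats. If the indices are similar and the confidence interval for their difference is narrow, she can report that this dose spared recognition. That conclusion covers only the ventral site, because dorsal inactivation can impair performance even at one minute. Laboratories disagree about the dorsal effect, so she would need to test it herself before making a wider claim.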